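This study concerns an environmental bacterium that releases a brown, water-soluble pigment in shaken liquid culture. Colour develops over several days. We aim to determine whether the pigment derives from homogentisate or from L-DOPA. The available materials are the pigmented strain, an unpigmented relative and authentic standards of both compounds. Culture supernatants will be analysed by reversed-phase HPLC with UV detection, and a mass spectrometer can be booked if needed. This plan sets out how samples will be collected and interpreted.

The usual approach is to harvest a dark or actively darkening culture, but by then homogentisate (HGA) may be almost gone. It probably oxidizes quickly, while its products continue to polymerize and add colour. A late sample may show only L-DOPA and point to the wrong pathway. We will therefore tie sampling to the first visible browning.

1. A pilot culture will establish when browning begins, judged by eye or by the absorbance of filtered supernatant at 400 nm.
2. The primary sample from each culture will be taken at its first colour, with no added delay. Further samples will bracket that point at intervals of 12 h or less, because HGA can be scarce half a day to either side. The unpigmented relative will be sampled at the same times.
3. Cells will be removed at 16,000 × g for 10 min. Each mL of supernatant will receive 100 µL of glacial acetic acid before a second spin and storage at −20°C.
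4. Samples will be diluted threefold in 10 mM acetic acid and filtered at 0.45 µm.
5. We will inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm) and elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min, monitoring HGA at 290 nm and L-DOPA at 260–280 nm.
6. Peaks will be confirmed by spiking or by negative-ion electrospray, at m/z 167 for HGA and 196 for L-DOPA.

HGA found only in the pigmented strain will support pyomelanin. Its absence from brown samples will prompt earlier sampling. L-DOPA alone will not establish DOPA-melanin, since unpigmented cultures can contain it. The strongest confirmation would be loss of HGA and colour on deleting *hppD*, with both restored by complementation.

The expected timing rests mainly on one high-yielding *Aeromonas* strain, so our own time course will serve to check it.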